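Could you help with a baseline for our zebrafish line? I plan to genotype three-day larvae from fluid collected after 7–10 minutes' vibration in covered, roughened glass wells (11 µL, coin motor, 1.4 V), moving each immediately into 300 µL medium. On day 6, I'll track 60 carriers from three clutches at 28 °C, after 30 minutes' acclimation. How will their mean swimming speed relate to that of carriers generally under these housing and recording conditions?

The step that catches my eye is the vibration against roughened glass, because it collects cells by rubbing them off the same animals whose swimming you will measure. To shift your baseline, it would have to cause damage or stress that lasts three days, or remove enough weak larvae to leave an unrepresentative group.

Neither is likely here. A three-day larva has very little mass, is cushioned by fluid, and spends only minutes over a small motor at low voltage, so the expected loss is a few surface cells. Larval skin seals small wounds within minutes to hours, and an acute cortisol response subsides within hours. Even lateral-line hair cells, if any were lost, largely regenerate in two to three days. The cover limits evaporation, and immediate transfer to 300 µL keeps the time in the small droplet brief. With so mild a treatment, few larvae should be lost.

The mean speed of your 60 larvae should therefore be about the same as that of carriers generally at day 6 under those housing and recording conditions, with only ordinary sampling variation. As a rough illustration, if individual speeds have a standard deviation of 40% of the mean, 60 larvae give a standard error of about 5%, or somewhat more if the clutches differ. Take about 20 from each clutch, report the clutch means alongside the overall mean, and use that as your baseline.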